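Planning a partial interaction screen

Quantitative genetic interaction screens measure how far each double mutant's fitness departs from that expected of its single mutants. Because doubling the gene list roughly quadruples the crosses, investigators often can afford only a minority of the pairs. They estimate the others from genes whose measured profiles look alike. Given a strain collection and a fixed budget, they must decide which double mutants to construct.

When no more than half of the pairs will yield scores, select a reference panel at random and cross it against the entire collection, itself included. For N genes, use the largest m for which m(N − m) + m(m − 1)/2 is affordable after reserving some random nonpanel pairs for validation.

The likely advantage lies in how similarity is estimated. Two genes can be compared only through partners tested with both. Spreading measurements randomly at coverage f leaves about Nf² such partners, so halving coverage quarters the overlap. A panel of equal cost supplies about N(1 − √(1 − f)). For 1,000 genes at 40% coverage, the counts are 160 and 225, respectively.

From about 60% coverage upward, random spreading is preferred, and between 50% and 60% the choice is unsettled. These boundaries are approximate, and laboratories have not all reached the same conclusion. Where possible, test both designs by repeatedly masking a related dense map. Always assess predictions on the reserved pairs, excluded from similarities and features, because accuracy on panel pairs may misrepresent the untested block.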